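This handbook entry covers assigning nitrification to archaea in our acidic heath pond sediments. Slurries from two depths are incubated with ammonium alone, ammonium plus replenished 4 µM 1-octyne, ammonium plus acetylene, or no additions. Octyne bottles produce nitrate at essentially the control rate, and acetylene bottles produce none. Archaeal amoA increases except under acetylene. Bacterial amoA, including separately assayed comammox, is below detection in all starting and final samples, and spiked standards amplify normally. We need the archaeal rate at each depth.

Nitrate formed under octyne comes from archaea plus any ammonia-oxidizing bacteria that escape inhibition. Where sediment holds such bacteria, their surviving activity can inflate the archaeal share and imitate a depth trend. These slurries contain no detectable population that could escape, so the ordinary calculation applies.

1. Record the bacterial qPCR results and detection limits alongside the rates. The final samples show that no detectable population grew up, and the spikes show that the assays worked.

2. Calculate nitrate production per gram of dry sediment per day for each bottle. Ammonium loss would understate nitrification because sediment releases nitrogen.

3. Subtract the acetylene rate from the control and octyne rates. This removes any background change in nitrate.

4. Report the corrected octyne rate as archaeal, and divide it by the corrected control rate for the share. Control minus octyne gives the bacterial rate, which here is about zero.

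5. Compare depths directly, with uncertainty from the replicates. Modeling residual bacterial activity would add nothing, since archaea account for essentially all the measured nitrification.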